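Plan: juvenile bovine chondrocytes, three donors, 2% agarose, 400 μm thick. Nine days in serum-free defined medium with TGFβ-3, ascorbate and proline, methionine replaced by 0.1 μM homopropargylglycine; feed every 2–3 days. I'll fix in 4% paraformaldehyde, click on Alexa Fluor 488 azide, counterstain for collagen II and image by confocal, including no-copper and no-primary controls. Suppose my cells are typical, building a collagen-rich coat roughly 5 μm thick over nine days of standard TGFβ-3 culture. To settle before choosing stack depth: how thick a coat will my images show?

The obvious expectation is a coat about 5 μm thick, with the click signal overlapping collagen II. That assumes the cells make protein as they would in standard medium.

Could nine days on the analogue disturb synthesis or assembly? HPG is used less efficiently than methionine, so some reduction is possible even with an ample supply. Here, though, the supply itself is the problem. DMEM normally contains about 200 μM methionine, and HPG is usually used at 50 to 100 μM. At 0.1 μM, I would be replacing an essential amino acid with roughly two thousand times less of a poorer substrate, with no serum to help.

Each millilitre would supply 0.1 nmol, whereas the protein in a million cells contains very roughly tens of nanomoles of methionine. Feeding cannot close that gap. Recycling will sustain a little synthesis, but collagen production should fall sharply and viability may decline. The staining controls would not reveal the cause.

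The 5 μm expectation therefore fails. As written, I should see a much thinner, patchy or absent collagen coat and little click signal, with no reliable thickness to predict. I should check whether 0.1 mM was intended, correct the recipe, and run a methionine-fed group alongside. With that correction, a coat of a few micrometres is plausible, and stacks of roughly 30 to 40 μm should cover a whole cell and its coat.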